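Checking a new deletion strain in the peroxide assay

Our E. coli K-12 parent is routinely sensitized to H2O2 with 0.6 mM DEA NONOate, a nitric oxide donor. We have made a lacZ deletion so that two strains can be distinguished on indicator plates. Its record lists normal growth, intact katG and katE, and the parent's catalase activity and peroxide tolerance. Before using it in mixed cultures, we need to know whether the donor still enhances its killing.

Carrying over a donor dose can mislead when a strain has lost catalase. High NO then has no catalase to inhibit, and its protective effect can cancel the sensitization that comes from blocking respiration. This strain has normal catalase activity, so the reason for choosing 0.6 mM still applies. Use the established dose.

1. Grow the parent and the deletion strain to exponential phase at 37 °C in LB buffered to pH 8. Match their densities, because growth phase and cell number affect how quickly peroxide is removed.

2. Sample each culture for a starting colony count. This supplies the denominator for every surviving fraction.

3. Divide each culture among four tubes, receiving vehicle, 0.6 mM donor, the parent's usual H2O2 dose, or both agents. The single treatments show how much each agent does alone, and this donor dose inhibits about 95% of catalase activity.

4. Incubate for 45 minutes with identical volumes, closures and shaking. NO exposure depends on gas loss as well as pH, so uneven handling could look like a strain difference.

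5. Dilute promptly into buffer containing catalase, then plate. Removing the leftover peroxide keeps killing from continuing after the timed exposure.

6. Divide each final count by its starting count to obtain S, and calculate I = log10[S(both) / (S(donor) × S(H2O2))]. This compares the combination with independent action. A negative value means sensitization, and a positive value means protection.

7. Repeat with independent cultures, running the parent each time. The parent confirms that the reagents work, and the repeats show how much I varies between days. If the parent is not sensitized, check the stocks and buffer before judging the new strain.

8. Accept the strain if I is consistently negative and comparable to the parent's. That answers the question, and no additional donor titration is needed.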